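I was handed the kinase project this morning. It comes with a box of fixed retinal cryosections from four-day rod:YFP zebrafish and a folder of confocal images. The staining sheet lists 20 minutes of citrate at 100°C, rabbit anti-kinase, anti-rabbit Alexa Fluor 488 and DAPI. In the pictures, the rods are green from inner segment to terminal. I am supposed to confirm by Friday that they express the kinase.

YFP can outlast both borohydride bleaching and the citrate boil that quenches GFP, so all this green could be reporter. I will restain with a 647 secondary and keep green as my rod marker. I will call rods positive only if they show far-red signal that disappears when I omit the primary in this same line. Other labs report mixed outcomes, so I will also image unstained sections before and after boiling, at my staining exposure. Unless they drop to the level of boiled non-transgenic siblings, 488 stays reserved.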